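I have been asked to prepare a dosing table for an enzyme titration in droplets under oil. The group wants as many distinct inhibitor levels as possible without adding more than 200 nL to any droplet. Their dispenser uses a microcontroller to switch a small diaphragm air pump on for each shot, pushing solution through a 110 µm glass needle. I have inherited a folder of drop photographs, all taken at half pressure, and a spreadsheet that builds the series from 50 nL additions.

I should recalibrate at maximum pressure, with pulses of 10 ms or less, before writing the table. The smallest repeatable shot sets the dose spacing, and reduced pressure can roughly double it. I might get eight equal increments where the spreadsheet allows four.

Turning the pressure down further is unlikely to help. Liquid leaves only above the capillary threshold, 2γ/R, where γ is interfacial tension and R is meniscus radius. The motor has to spin up and pressurize the tubing each time. A weak drive probably crosses that threshold erratically, becoming dependable only when the pulse is long enough to make a big drop. That explanation is untested and the expected sizes have thin support, so I need my own measurements.

I will load the actual inhibitor solution into the bare needle. I won't add a restrictor on the strength of a Poiseuille estimate, since it assumes a steady pressure that these pulses probably never reach.

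Starting at full pressure and 10 ms, I will photograph replicate drops in oil beside a scale and convert diameters with V = πd³/6. Then I will shorten the pulse by 1–2 ms at a time until shots fail or scatter jumps, and return to the last stable duration.

Next I will try longer pulses to find the upper limit, watching for instability by around 25 ms. Within the stable window I will fit volume against duration, with an intercept. If I see jetting, I will ease off the pressure. Lower pressure could also give more linear control of the large doses, with its own calibration.

Finally, I will check fresh drops, expecting a standard deviation of roughly 15% per shot, and build the table from their measured mean and scatter. Any change of needle, fluid or pressure means recalibrating.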